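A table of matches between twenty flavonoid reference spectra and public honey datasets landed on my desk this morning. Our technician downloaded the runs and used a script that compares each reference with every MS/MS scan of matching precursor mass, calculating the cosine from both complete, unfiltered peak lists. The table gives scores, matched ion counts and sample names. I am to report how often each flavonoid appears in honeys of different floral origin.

Can I count from these scores? I could not if they came from a fast indexed search, where simplified spectra can conceal conflicting peaks and every hit needs scoring again against its original. Here the script already used the complete peak lists, so a second calculation would return the same numbers. I will keep rows above 0.7 with at least three matched ions, look over the borderline mirror plots, join the floral origins and count each sample once per flavonoid. I will describe the matches as putative.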